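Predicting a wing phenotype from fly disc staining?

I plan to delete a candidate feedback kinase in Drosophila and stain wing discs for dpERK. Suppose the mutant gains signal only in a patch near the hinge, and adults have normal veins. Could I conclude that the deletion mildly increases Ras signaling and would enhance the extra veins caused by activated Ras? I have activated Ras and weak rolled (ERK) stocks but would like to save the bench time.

The detail that stands out is extra signal in just one patch, with no extra veins. That combination should make you hesitate to predict enhancement.

In the C. elegans gonad, deleting rskn-1 adds phospho-ERK in the loop and leaves oocytes normal. Yet it suppresses the small oocytes of activated Ras at 25 °C and enlarges weak ERK oocytes at 20 °C. RSKN-1 might both curb ERK phosphorylation and assist ERK's effect on oocytes, or it might influence their growth by a separate pathway. Your kinase need not do the same in wings, but suppression is plausible enough to test. I would adapt the worm procedure as follows.

1. Make the staining comparable. Prelabel mutant and wild-type discs with different marker antibodies, incubate them together in anti-dpERK, and mount them on one slide. Set exposure on wild type. Worm gonads take 1:400 overnight at 4 °C, which is a starting point for titration.
2. Score the hinge, vein primordia and intervein regions separately. A whole-disc value would conceal whether anything changes in the cells that make veins.
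3. Cross the deletion into both of your stocks. This matters most, because it directly tests your prediction. Losing an inhibitor should add to the Ras veins and restore veins missing in weak rolled flies.
4. Score veins beside the single mutants raised in parallel, at two temperatures your stocks tolerate. Each worm interaction shows at only one of the two temperatures, so I wouldn't trust a negative from a single condition.
5. Before writing that ERK activity itself has risen, examine phosphorylation of a validated fly ERK substrate.

If the deletion reduces the Ras veins or worsens the rolled defect, report that direction for vein formation even with a bright hinge. Set up both crosses now, and base the conclusion on the wings.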